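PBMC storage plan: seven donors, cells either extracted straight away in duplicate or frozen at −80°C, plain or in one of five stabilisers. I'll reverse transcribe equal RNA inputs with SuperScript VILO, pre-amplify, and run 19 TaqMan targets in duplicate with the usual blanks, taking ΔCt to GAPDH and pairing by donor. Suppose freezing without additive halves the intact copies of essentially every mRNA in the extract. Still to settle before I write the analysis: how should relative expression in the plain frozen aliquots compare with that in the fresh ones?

I start with GAPDH, since it goes through the same freezing as the targets. Thawing unprotected cells ruptures membranes and exposes RNA to RNases, and GAPDH mRNA has no special protection. If it and a target are both halved, each Ct rises by about one cycle and their difference stays put. To create an apparent twofold change, GAPDH would have to survive twice as well or half as well as the target, which runs against the near-uniform loss I have assumed.

Could the later steps make that loss uneven? Tube surfaces and extraction columns have little sequence preference among mRNAs, and the plain aliquots have no stabiliser to carry over. Equal RNA loading rescales all transcripts together. VILO uses random priming, and TaqMan amplicons are short, so partly broken molecules can still be counted. Pre-amplification biases should be shared by fresh and frozen samples. Differences in amplicon length or very low copy number could add small offsets or scatter, but are unlikely to shift the whole panel.

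I therefore expect relative expression to be essentially the same in plain frozen and fresh aliquots, with paired ΔΔCt near zero and fold changes near one. That agreement would not show that the RNA was preserved, because normalisation cancels the shared loss. To compare stabilisers, I would also report yield per cell, RNA integrity and raw Ct. Raw Ct should rise by up to about one cycle, and by less if equal loading compensates for lost total RNA or fragments remain amplifiable.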